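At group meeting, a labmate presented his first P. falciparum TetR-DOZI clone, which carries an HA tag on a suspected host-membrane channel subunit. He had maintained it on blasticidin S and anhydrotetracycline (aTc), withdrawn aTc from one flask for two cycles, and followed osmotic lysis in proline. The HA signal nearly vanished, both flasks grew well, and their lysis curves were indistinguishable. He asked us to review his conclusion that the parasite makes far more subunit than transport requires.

The conclusion depends on the +aTc flask having normal permeability, which he has not tested. Incomplete restoration of translation, the tag or selection could have impaired both flasks, and comparing them cancels that defect. The essential addition is the unmodified parent.

He should first culture the clone on aTc without blasticidin S for about four weeks, because selection with that drug can depress permeability. He should then run stage-matched parent and clone together, each with and without aTc, taking permeability, P, as one over the lysis half-time. The calculations go in this order:

B = P(clone, +aTc)/P(parent, +aTc)

W = P(clone, −aTc)/P(clone, +aTc)

If the parent is indifferent to aTc, B × W is the fraction of normal permeability that survives. All three belong in his report, with confidence intervals. He also needs a blot with an antibody to the native subunit, since anti-HA cannot show how much the parent makes.

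A B near one would validate his two-flask comparison. With W also near one, the subunit could be in excess, redundant or uninvolved. A low B with W near one would support only the statement that the clone is impaired and further depletion made no detectable difference.

How often B is low is unknown. If it is low here, he should examine independent clones, a tag-only line and an aTc titration. Failure of extra aTc to restore transport would settle nothing, as toxicity limits the dose.

To resolve the flat result, he should make a knockout, inducible if necessary. He should also check paralogue transcripts, which can rise sharply during prolonged knockdown. If an allele-specific inhibitor exists, continued sensitivity after washout would indicate that leftover subunit still contributes.

Finally, he should drop healthy growth from his argument. Parasites with badly reduced transport can flourish in rich medium yet struggle at more physiological nutrient levels, around 11 μM isoleucine and 3 μM hypoxanthine.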